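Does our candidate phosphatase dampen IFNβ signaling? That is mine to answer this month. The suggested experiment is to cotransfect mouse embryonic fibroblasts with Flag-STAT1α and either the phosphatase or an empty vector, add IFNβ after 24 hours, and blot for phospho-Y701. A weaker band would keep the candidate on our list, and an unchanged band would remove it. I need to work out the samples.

An unchanged band is the outcome I couldn't trust. STAT1 overexpression can itself bring about Y701 phosphorylation, even without the receptor subunit IFNAR1. The phosphatase might suppress the interferon response while that background keeps the band strong.

I shouldn't assume this will happen. The effect hasn't been quantified and is known in just one fibroblast setting, whereas STAT1-GFP reports faithfully in U3A and Huh-7 replicon cells. With that difference unexplained, my cells and tag don't settle the matter.

The most useful change is to drop the STAT1 plasmid. I'll make a line with inducible phosphatase, so that I need no transfection on the day, and compare induced and uninduced cells with and without IFNβ. I'll blot endogenous phospho-Y701 and total STAT1, since having less STAT1 could look like dephosphorylation.

If we must use cotransfection, I'll check it in this order.

First, I'll prepare untransfected, control-plasmid and STAT1-transfected wild-type cells, all without the phosphatase. Each gets one hour with or without IFNβ, making six samples.

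Second, I'll prepare the same six in IFNAR1-knockout cells and probe all twelve for phospho-Y701 and total STAT1.

Third, I'll inspect the untreated knockout lanes. A band with STAT1 but none with the control plasmid means background that doesn't need the receptor. Secreted interferon might add to it in wild-type cells. These lanes identify the trouble without fixing it.

Fourth, I'll inspect the wild-type pair. Little signal at rest and a clear increase with IFNβ would let me proceed. A strong resting band that barely rises would send me to titrate the plasmid toward endogenous levels, or try weak stable or inducible expression. Lower expression is an unproven remedy, so I'd rerun the check afterward.

I'll add the phosphatase to the cotransfection only if the construct passes. Failing that, endogenous STAT1 decides whether the candidate stays.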